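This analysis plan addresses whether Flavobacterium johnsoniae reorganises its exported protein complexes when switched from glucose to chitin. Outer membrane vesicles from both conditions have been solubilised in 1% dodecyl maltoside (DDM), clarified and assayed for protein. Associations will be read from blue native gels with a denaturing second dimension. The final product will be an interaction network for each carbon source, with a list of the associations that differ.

Sample preparation will be settled before any association is scored. Directly loaded vesicle extracts can run as smears, so an existing complex could be recorded as absent and create a false difference between networks. Solubilised lipid is the presumed cause, and extra clarification or desalting is unlikely to remove it. Extracts will therefore be washed in the cold as follows.

1. An untreated aliquot from each condition will be retained.
2. Each 200 µl portion will receive 1.8 ml of native sample buffer containing 0.5% DDM.
3. The volume will be returned to 200 µl on a 100 kDa regenerated cellulose ultrafilter, initially using short spins at 3,000 × g with gentle mixing. Lower cutoffs are excluded because they retain DDM micelles of about 70 kDa.
4. A parallel portion will undergo an additional cycle with 0.1% DDM.
5. Protein will be measured again. Directly before loading, Coomassie G-250 will be added to about one quarter of the detergent level, or 0.5 µl of 5% dye per 20 µl at nominally 0.5% DDM.

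The procedure has only qualitative support from one species, and lipid depletion has not been demonstrated. Equal protein loads of untreated, singly washed and doubly washed material will therefore be compared first. The smallest number of washes giving compact, vertically aligned spots in both conditions will be applied throughout. Filtrates will be examined for lost proteins, and subcomplexes arising after washing will be flagged as possible dissociation products.

Scarce or persistently smeared complexes will be enriched from a larger preparation. A 3 ml sample will be layered on 9 ml of detergent-containing glycerol, in equal steps of 33%, 40%, 60% and 70% (w/v). Centrifugation will last about 46 hours at 8 °C and 40,000 rpm in an SW40 Ti rotor. The 0.5 ml fractions richest in the target will be analysed.

Only resolved, aligned spots will contribute candidate links to the networks. Smeared regions will be scored as undetermined, and native masses will be reported as estimates.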